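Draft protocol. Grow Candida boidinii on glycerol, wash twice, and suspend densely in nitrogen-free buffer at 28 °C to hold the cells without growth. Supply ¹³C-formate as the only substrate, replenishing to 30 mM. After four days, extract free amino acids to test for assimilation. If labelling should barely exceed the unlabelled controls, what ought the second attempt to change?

Comments. Four days pass unsampled, and the product is one that cells both make and remove. When making slows, removal can undo the early gain. Mineralized gels implanted under mouse skin follow such a course: without a bone-inducing factor, their mineral can disappear before a late scan, possibly because retained growth factors soon stop working.

Here the vanishing deposit would be ¹³C, and the mistake would be declaring this yeast unable to assimilate formate. Non-growing Komagataella phaffii on formate alone loses free-metabolite label between days one and three despite replenishment, probably as starving cells draw on unlabelled biomass. Whether Candida does so needs checking, so change the timing first.

1. Take the principal sample at about 24 hours.
2. Measure leftover formate every 5 to 12 hours, and sample at once if uptake drops sharply.
3. Add samples at 2 and 96 hours, each with an unlabelled control.
4. If enrichment is higher early than at 96 hours, adopt the earlier harvest.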